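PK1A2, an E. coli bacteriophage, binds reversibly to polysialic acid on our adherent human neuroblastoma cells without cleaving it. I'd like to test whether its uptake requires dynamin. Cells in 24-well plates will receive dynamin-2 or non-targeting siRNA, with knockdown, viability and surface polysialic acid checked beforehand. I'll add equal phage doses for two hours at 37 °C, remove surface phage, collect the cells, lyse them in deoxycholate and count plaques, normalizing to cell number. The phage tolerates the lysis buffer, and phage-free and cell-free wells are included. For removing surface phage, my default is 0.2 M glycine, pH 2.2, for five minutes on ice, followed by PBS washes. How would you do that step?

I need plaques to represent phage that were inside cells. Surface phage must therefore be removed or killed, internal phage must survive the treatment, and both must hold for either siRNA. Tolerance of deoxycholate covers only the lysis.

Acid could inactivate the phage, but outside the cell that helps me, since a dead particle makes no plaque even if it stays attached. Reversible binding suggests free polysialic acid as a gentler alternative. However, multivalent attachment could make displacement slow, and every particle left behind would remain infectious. I have to hold acid to the same standard, though, and ask whether it can clear a multivalently bound phage before it harms the cell underneath. Nothing stated says PK1A2 is acid-sensitive, and capsids are often tougher than mammalian cells. If surface phage outnumber internal phage a hundredfold, leaving just 1% doubles my count and hides much of any dynamin effect.

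I couldn't predict the winner from binding principles. In the limited experiments so far, pH 2.2 glycine tends to leave this phage on neuroblastoma cells while altering their shape, whereas repeated soluble polysialic acid clears the surface gently. That comparison is only qualitative, but it gives me a reason to choose competition.

I'll wash twice with medium, incubate three times for five minutes at 37 °C in fresh medium containing 1 mg/mL polysialic acid, and wash five times with PBS before collecting the cells. Uptake may continue during those fifteen minutes, but they are short beside two hours and the same for both siRNAs.

For each group, I'll titer identically treated, unlysed cells and subtract that value from the lysed titer. It should be a small fraction of the total, which will also tell me whether the displacement worked.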